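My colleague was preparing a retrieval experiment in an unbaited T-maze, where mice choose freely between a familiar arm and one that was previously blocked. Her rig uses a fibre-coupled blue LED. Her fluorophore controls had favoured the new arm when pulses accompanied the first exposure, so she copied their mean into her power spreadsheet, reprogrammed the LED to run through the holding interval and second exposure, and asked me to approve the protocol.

The copied mean is the weak point. Pulses during the interval and scored exploration can erase novelty preference even without an opsin, although earlier pulses leave it intact. She could be left with no deficit to detect. The evidence is sparse, so she should check on her own rig. I would have her budget for controls at 50–55% and run tethered, opsin-free mice under the reprogrammed schedule. If they clearly beat the chance level of 50%, their mean and spread belong in the spreadsheet. Otherwise, the protocol needs redesigning.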